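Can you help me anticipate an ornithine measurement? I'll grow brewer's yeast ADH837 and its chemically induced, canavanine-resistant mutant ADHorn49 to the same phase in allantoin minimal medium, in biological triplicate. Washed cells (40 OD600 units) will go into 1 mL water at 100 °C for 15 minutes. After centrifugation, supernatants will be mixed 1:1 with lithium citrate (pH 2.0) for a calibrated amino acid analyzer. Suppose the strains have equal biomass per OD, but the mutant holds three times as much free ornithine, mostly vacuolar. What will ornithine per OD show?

The vacuolar location is the detail to notice, because gentle permeabilisation can release cytosolic amino acids while leaving that pool behind. Fifteen minutes at 100 °C, however, disrupts both the plasma and vacuolar membranes. Ornithine is small, very soluble and stable to boiling, and it passes freely through the cell wall. To distort the comparison, one strain would have to retain a substantial share after its membranes were destroyed, and canavanine resistance offers no plausible way to do that. Recovery should be nearly complete in both, with identical biomass and dilution. Expect the mutant to show about three times as much ornithine per OD as ADH837.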